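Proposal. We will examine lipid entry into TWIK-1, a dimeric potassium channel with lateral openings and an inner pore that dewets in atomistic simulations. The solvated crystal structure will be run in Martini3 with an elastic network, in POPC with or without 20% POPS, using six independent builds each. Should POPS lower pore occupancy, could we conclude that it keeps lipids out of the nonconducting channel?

Review. A chance difference is the obvious objection, and six builds per membrane give you the means to judge that.

However, the claim concerns a state that a simplified, stiffened model is simply assumed to reach. Such models can linger where they began, giving reproducible effects that belong to a different state.

Calcium-free BK can stay hydrated in Martini3 despite dewetting atomistically, possibly through its network. Drying it increases lipid entry and can abolish the composition effect. That is only grounds for suspicion in TWIK-1, but you might credit POPS with protecting a dry pore that you never sampled.

Please measure cavity water and add a water-excluded version of both membranes. Remove the water, then tune a water-only repulsive sphere to keep just the cavity dry, applying the same weak backbone restraints in every run. Report the POPS effect under each condition. If it appears only with water present, restrict your conclusion to the hydrated pore.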